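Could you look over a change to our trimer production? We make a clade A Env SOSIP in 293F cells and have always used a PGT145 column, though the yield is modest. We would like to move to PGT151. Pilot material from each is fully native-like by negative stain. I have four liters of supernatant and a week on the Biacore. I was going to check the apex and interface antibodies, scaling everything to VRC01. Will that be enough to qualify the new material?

Split those four liters across PGT145, PGT151 and a less selective reference such as 2G12, so that you can compare every major epitope cluster from one harvest. Each column retains its own population of whole trimers, whose glycans can differ from apex to base while all look native. Scaling to VRC01 would hide any CD4-site change and distort your other readings.

1. Record each column's recovery, then run identical size exclusion. Low yield, low binding stoichiometry, or shallow or plateauing curves in existing neutralization data suggest strong selection. Complete neutralization does not rule it out. Your familiar PGT145 material may be the skewed preparation.
2. Capture equal amounts of each preparation, preferably through a shared tag. Probe the apex, V3-glycan patch, CD4 site, interface, fusion peptide and gp41. Correct only for the amount captured.
3. Read binding level and dissociation separately. An antibody can leave every preparation very slowly yet find fewer sites on one.
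4. Titrate Fabs and calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Compare any shifts with site-specific glycan mass spectrometry. A global profile can run opposite to the changes at individual sites. Agreement supports a glycan explanation without proving it.
6. Adopt the column that preserves the epitopes your work depends on. For broad coverage, consider 2G12 or a mixture, though any immunization benefit is untested.

Provisionally, expect more VRC01 and PGT121 binding after the move to PGT151, and less apex binding. The evidence for those directions is narrow, so let your own comparison set their sign and size. If both columns recover nearly all the trimer, the shifts should be small. Keep your conclusions to the soluble protein, because its binding need not predict neutralization.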